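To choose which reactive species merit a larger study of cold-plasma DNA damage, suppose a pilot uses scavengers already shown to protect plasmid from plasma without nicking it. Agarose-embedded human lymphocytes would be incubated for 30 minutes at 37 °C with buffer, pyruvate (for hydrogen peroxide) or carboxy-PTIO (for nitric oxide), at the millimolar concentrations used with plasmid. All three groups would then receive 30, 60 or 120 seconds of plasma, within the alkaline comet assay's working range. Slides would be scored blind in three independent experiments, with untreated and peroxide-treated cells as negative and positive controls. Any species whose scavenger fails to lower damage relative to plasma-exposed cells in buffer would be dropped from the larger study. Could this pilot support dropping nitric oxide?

Dropping nitric oxide would rest on a negative result, so what matters is whether carboxy-PTIO could fail to lower the comet signal even if nitric oxide contributes to damage. Assay saturation could hide protection, but the three exposures lie within the working range. Blind scoring addresses observer bias, and the controls show that damage can be detected. Three experiments could miss a small effect, which a pilot seeking major contributors can tolerate.

The plasmid work shows that the scavengers can intercept damaging species and do not themselves cut naked DNA. Lymphocytes, however, are alive, and will spend 30 minutes at 37 °C in a millimolar concentration of a redox-active radical. Carboxy-PTIO can react with cellular reductants, which could both consume the scavenger and disturb the cells' redox balance. Any breaks arising through oxidative stress or nucleases activated by toxicity would have been invisible with plasmid. Findings on such damage differ between labs, with carboxy-PTIO appearing harmless or even protective in some cells and assays.

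Would the design reveal this? Neither the untreated cells nor the peroxide control receives carboxy-PTIO, and every cell that does receive it also gets plasma. If, for illustration, it prevented ten percentage points of tail DNA while causing ten itself, the result would match buffer and nitric oxide would be wrongly discarded. A shallower dose response might hint at this, but extrapolating to zero from three possibly nonlinear points is weak, and the decision rule ignores slope anyway. Protection by pyruvate would say nothing about this different compound.

There is also the reaction product. Carboxy-PTIO converts nitric oxide to nitrogen dioxide, itself an oxidant. Net protection of plasmid makes this less worrying, although it does not guarantee the same balance in cells.

As designed, then, the pilot could not support dropping nitric oxide. Add scavenger-only groups with identical incubation and sham exposure, and compare the plasma-induced increase over each group's own baseline. If carboxy-PTIO alone raises damage, keep nitric oxide in the larger study until it has been tested with an effective scavenging treatment that the cells tolerate.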